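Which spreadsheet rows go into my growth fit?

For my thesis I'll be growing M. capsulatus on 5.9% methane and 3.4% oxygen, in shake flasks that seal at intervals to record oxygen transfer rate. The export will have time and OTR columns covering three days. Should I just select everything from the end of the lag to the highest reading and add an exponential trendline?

No, that gives too low a growth rate. Under this gas, the culture's OTR starts easing off some six to nine hours before it goes flat. The reason is unsettled, but those rows are already past exponential growth.

Set up a few different liquid volumes. If the bigger ones top out lower, close to their calculated oxygen transfer capacities, and methane supply is ample, oxygen transfer sets the plateau. Now add a ln(OTR) column and chart it against time. Select just the first straight rising section and use its linear slope.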